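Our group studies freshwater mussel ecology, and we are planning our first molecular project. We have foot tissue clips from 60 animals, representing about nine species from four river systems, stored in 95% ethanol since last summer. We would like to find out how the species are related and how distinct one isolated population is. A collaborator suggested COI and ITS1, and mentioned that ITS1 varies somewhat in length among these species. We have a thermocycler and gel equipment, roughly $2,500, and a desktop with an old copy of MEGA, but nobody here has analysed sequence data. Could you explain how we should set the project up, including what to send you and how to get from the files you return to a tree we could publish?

I'd sequence COI in both directions for all 60, then ITS1 for about 30, covering every species. Allow roughly $1,000 for sequencing and $700 for reagents. Ideally, include ten isolated animals and ten conspecifics from elsewhere.

Extract with a column kit and trial published mussel primers on eight samples. Send cleaned, single-band PCR products (typically 15 µL at 10 to 20 ng/µL), separate 5 µM primers and a sample sheet.

Assemble and check the returned .ab1 traces in UGENE, then BLAST them. ITS1 traces that suddenly double usually indicate length variants and may need cloning. Add GenBank relatives and outgroups, align with MAFFT, and exclude ambiguously aligned stretches.

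Run IQ-TREE with model selection and 1,000 ultrafast bootstraps per marker, combining them if they agree. For the isolated population, use COI distances in MEGA and a PopART haplotype network. All these programs are free.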